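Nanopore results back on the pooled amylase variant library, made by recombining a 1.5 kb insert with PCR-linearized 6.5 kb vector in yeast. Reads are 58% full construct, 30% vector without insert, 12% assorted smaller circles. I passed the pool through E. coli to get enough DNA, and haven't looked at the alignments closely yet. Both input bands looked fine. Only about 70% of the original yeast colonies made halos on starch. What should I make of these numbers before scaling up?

The empty vector looks real, and I'd fix it before scaling up. About 30% of the yeast colonies made no halo before E. coli was involved, which broadly agrees with the reads. Don't take 58% as the true full-length fraction, though, because both E. coli passage and nanopore read counts can favor smaller plasmids. It is probably nearer 70%, or higher if some variants are inactive.

The alignments are your quickest diagnostic, so look at the junction in the empty reads. An exact match to the parent plasmid means template carryover, which calls for about 1 ng of precut template and a thorough DpnI digest. Vector ends joined directly, or through a few matching bases, mean reclosure, so use less vector and a three- to fivefold molar excess of insert. A scrap of insert primer sequence means short PCR by-products filled the gap. These can hide behind a good-looking band, so gel-purify both pieces.

If reclosed vectors lack some or all of their overlaps, the 6.5 kb product may have had incomplete ends, which a gel won't show. Yeast also trims ends, so check by re-amplifying diluted vector with 20-base primers matching its outermost bases, with a correct clone and water as controls. If only the clone amplifies, remake the vector with another polymerase, such as PrimeSTAR GXL, and retest.

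For the smaller circles, recurring breakpoints suggest mispriming or recombination between repeats, while scattered read ends may just be broken DNA. Circles lacking the yeast marker or origin could not have supported a yeast colony alone, and matter less for your screen.

Also run colony PCR across the insertion site on about twenty halo-negative yeast colonies, with a few positives as controls. This separates empty plasmids from dead variants without any E. coli bias.

Then do a small pilot with the cleaned pieces and a vector-only control, aiming for under 5 to 10% empties. If reclosure persists, split the backbone within the yeast marker, accepting somewhat fewer transformants. Assess diversity by amplifying the inserts directly from the yeast pool with few cycles.

If you are screening by halo and have spare capacity, the present library is usable: plate about 1.5 times as many colonies, and count only insert-bearing clones toward coverage. Keep liquid outgrowth short, since empties may outgrow amylase secretors.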